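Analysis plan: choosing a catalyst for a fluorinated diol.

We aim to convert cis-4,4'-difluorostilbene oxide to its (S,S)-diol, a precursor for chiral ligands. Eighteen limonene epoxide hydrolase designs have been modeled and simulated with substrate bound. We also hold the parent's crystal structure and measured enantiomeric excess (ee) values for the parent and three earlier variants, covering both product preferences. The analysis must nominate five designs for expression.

We will rank designs by the energy gap between their two competing transition states, calculated in large density functional theory cluster models. Both reacting carbons bear aryl rings, whose clashes and conjugation appear to decide selectivity at attack distances near 2.4 Å. Classical simulations keep water at least 2.8 Å away. Even converged near-attack conformation counts may therefore pick the major enantiomer no better than chance, and we will exclude no design on that basis.

1. We will cut roughly 300–350 atoms from each structure, including substrate, nucleophilic water, catalytic residues and pocket lining. Protonation will follow the mechanism, cut bonds will receive hydrogen caps, and selected boundary atoms will be fixed.
2. We will optimize the reactant complex and the transition state for attack at each carbon with B3LYP-D3(BJ)/6-31G(d,p), trying alternative substrate orientations.
3. Frequencies, zero-point energies and SMD solvation with dielectric constant 4 will be calculated at that level. Both corrections will be added to 6-311+G(2d,2p) single-point energies.
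4. The lowest transition state leading to each product will give ΔΔE = E(R,R) − E(S,S) and ee ≈ tanh(ΔΔE/2RT).
5. The parent and earlier variants will go through this procedure first, because its supporting evidence is narrow and retrospective. We will proceed only if it reproduces their reversals, and their errors will define which gaps count as ties.
6. We will inspect every transition state for side-chain clashes, contacts below about 2.7 Å between the attacking oxygen and ring hydrogens, and attack angles strained away from about 145°. We will also record the dihedral between the epoxide C–C bond and the attacked carbon's ring, ideally near zero. These features will aid interpretation, while energies will set the ranking.
7. We will nominate the five designs with the largest positive gaps whose barriers above the reactant complex suggest useful activity.

Gaps may err by several kJ/mol or more, so chiral HPLC will establish the final ee values.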